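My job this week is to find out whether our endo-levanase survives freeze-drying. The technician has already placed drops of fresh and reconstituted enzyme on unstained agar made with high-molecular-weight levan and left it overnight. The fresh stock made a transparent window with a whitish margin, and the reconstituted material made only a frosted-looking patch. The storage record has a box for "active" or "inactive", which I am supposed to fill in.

These marks form as enzyme diffuses and cuts levan. Partial digestion can cloud the agar, while clearing probably takes more digestion, so I cannot write "inactive" just because a window is missing. Both spots are candidate positives.

Since this behaviour is only sparsely documented, I will melt plugs from both spots, untouched agar and a formulation-only spot, then compare them by thin-layer chromatography. An oligosaccharide ladder in the frosted patch, absent from both blanks, would support surviving activity. To learn how much survived, I will compare initial reducing-sugar release.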